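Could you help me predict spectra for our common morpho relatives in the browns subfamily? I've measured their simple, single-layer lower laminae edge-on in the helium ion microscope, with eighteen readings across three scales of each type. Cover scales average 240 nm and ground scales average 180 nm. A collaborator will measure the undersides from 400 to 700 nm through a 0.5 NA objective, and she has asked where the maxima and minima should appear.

Tell her to look for a cover-scale maximum around 525–565 nm and a ground-scale minimum around 590–630 nm. Here is how to get there.

Begin with an ideal film of index n = 1.56 and thickness d. The cover maximum, 2nd/1.5, is 499 nm, and the ground minimum, 2nd, is 562 nm. Take off about 2.5% for her objective, leaving 487 and 548 nm. For full curves, average over your individual readings.

Now make the largest adjustment by adding 40–80 nm to each position. The ideal model gets the shape right, but actual laminae reflect like films 20–25 nm thicker than their sections. This remains unexplained. Slight tilt costs only about 1 nm of thickness, while removing any coating from your measurement pushes the calculation further toward blue.

The shift may not hold on every setup, as labs report differing outcomes. Ask her to return measured scales of assorted thicknesses, section them, and estimate your own wavelength offset, saving a few for an independent test.

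These predictions cover isolated undersides only, since intact wing color also involves pigment and scale stacking.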